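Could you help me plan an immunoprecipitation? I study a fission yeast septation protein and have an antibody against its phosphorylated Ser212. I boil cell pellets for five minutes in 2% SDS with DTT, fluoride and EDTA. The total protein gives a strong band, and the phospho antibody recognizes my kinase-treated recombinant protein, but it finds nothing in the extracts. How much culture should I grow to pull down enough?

Scaling up is the usual response, but a pull-down may inherit a loss that happened during extraction. Boiling cells in SDS can erase a phospho signal despite inhibitors, while total protein stays visible.

First freeze two pellets from one culture. Boil one as before. Break the other with glass beads in cold Triton buffer containing phosphatase and protease inhibitors, and add loading buffer without heating. Run 50 µg of each together and probe with both antibodies. A band unique to bead lysis implicates your preparation. Many sites tolerate boiling, so let this comparison decide.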